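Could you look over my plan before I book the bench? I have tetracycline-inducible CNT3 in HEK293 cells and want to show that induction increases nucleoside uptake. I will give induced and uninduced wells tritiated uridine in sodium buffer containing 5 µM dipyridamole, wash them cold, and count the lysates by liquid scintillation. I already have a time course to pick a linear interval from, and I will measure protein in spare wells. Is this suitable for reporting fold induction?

Keep the dipyridamole and run the assay as planned. Blocking ENT1 and ENT2 reduces tracer entry that bypasses CNT3. That block can backfire when unlabelled uridine is measured by mass spectrometry, where the cells' own uridine, possibly trapped inside, adds to the control signal. Your counter detects only the tritium you supply, so endogenous uridine contributes no counts.

Choose a time within the linear interval, correct for counter background, normalise to protein, and divide induced uptake by uninduced uptake. Judge later batches against your own good runs.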